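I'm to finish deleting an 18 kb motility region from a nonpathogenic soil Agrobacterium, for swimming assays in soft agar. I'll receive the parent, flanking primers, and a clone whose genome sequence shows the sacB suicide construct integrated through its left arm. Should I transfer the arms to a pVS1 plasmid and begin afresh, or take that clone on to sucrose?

A non-replicating donor in an unfamiliar host makes me pause. Such DNA has to enter the genome before it is lost, and some Agrobacterium strains inexplicably give no first crossover. Neither more colonies nor more sucrose helps then. That is when I'd want a replicating donor, with an excisable green resistance cassette and a red sacB backbone to tell replacement from persistence.

But this failure requires a first crossover that is still to be obtained, and mine is already in the sequence. Rebuilding would cost time and add an FRT scar to solve a problem I don't have. I'll grow the integrant without antibiotics, plate on sucrose, and check for loss of the vector marker. The flanking primers will then separate deletions from wild-type revertants.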